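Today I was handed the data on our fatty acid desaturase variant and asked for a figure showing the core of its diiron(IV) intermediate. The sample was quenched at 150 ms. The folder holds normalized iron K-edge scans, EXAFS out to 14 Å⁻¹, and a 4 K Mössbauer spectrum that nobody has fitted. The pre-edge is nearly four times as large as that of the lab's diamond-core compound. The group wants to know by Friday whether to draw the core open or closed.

My instinct is to draw it open, but what does that peak actually measure? It measures 4p character mixed into 3d orbitals, and lopsided bridges can supply that just as a terminal oxo can. A roughly fourfold gain is within computational reach of a closed core, though I have no idea how often real proteins do it. So far I only know that at least one iron is far from centrosymmetric.

The unfitted files matter most, then. I will extract the Fe–Fe distance first. Something near 2.8–3.0 Å would suggest closed, and 3.2 Å or longer would suggest open. I need my own symmetric closed, distorted closed, and open protein models to check those ranges, with different terminal protonation and hydrogen bonds.

Next I will simulate the Mössbauer spectrum from each model's two isomer shifts and the observed quadrupole splitting. Lopsided bridges should make the irons clearly different. One sharp doublet would weigh against them, while two would settle nothing.

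Last comes the calibrated pre-edge shape, energy, and area. Unless one model fits throughout, Friday's figure shows both possibilities.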